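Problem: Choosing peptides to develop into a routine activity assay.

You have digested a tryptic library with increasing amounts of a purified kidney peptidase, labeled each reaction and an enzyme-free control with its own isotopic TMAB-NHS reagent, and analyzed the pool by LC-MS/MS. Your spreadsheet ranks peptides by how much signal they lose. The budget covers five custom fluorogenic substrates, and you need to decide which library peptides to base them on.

Remove every peptide containing Cys, Tyr or His from the ranking before you order anything, even if it was detected only in unmodified form.

Impurities in TMAB-NHS can cyanylate Cys and iodinate Tyr and His, moving signal away from the expected mass. Because each tag is made separately, the loss can differ between channels. A 30% loss in an enzyme channel makes an uncut peptide resemble a weak substrate, while a loss in the control can hide a useful candidate. Hydroxylamine does not undo iodination, and normalization cannot repair losses confined to certain residues.

Rebuild the shortlist as follows.

1. Repeat the search with TMAB on N-termini and Lys, permitting nontryptic C-termini. Make Met oxidation, Tyr/His monoiodination (+125.897 Da) and diiodination (+251.793 Da), and Cys cyanylation (+24.995 Da) variable.

2. Accept identifications whose tag count matches the free amines, whose charge suits the sequence, and whose major fragments are mostly b or y ions.

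3. Apply the exclusion by sequence, expecting to lose about half the library. Deleting only modified matches leaves the depleted parent peaks in your ranking, and side products can go undetected.

4. Score the remainder as 1 − enzyme intensity / control intensity. At the top dose, treat at least 60% as good and 20–60% as weak. Require a consistent dose trend, and list rising products separately.

5. Replicate with the tags reassigned, then choose your five from good substrates whose loss follows the dose regardless of tag.

To check your own reagents, label identical untreated aliquots with every tag and compare ratio scatter in the excluded and retained groups. Not every batch is known to be affected, but restore candidates only if channels are equal and side products negligible. Otherwise, treat Cys, Tyr and His as untested in your assay design, and verify any attractive excluded candidate as a plain synthetic peptide first.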